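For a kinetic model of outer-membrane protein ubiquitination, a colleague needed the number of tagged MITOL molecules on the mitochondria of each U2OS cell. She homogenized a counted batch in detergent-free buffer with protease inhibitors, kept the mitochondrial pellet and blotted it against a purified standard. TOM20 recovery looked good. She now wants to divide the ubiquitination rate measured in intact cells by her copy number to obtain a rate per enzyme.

The copy number may be too low, which would make each enzyme look too fast. Her calculation treats four membrane spans as a guarantee of recovery, yet overexpressed, tagged MITOL can escape into the supernatant in considerable amounts. TOM20 can stay behind while this happens. No standard correction exists, so she needs a fresh preparation.

The key change is to break the cells in cold buffer containing 10 µM NMS-873, alongside a vehicle control. This inhibits p97, an ATPase that may go on removing MITOL in the homogenate. She should discard nuclei, sediment at 3,000 × g followed by 100,000 × g, and retain everything else. With loading matched by cell number, both pellets plus the final supernatant should add up to the input. The supernatant divided by that sum gives the released share.

The inhibitor has not been shown to help independently of the sequential spins, so her control matters. If appreciable soluble signal persists while intact cells show mitochondrial staining, she should give the model a range of enzyme counts.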